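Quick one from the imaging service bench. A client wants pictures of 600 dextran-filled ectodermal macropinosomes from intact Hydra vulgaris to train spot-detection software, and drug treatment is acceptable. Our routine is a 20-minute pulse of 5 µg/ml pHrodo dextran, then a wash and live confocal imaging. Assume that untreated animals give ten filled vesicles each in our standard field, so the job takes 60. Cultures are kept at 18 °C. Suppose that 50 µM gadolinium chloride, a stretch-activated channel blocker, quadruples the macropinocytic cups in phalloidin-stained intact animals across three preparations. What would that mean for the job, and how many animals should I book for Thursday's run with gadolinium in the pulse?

The tempting calculation multiplies ten vesicles by four and divides 600 by forty, giving fifteen animals. It requires four times as many cups to mean four times as many sealed, dye-filled vesicles during the pulse. Three preparations make a chance staining result unlikely, and the use of intact animals excludes wounding as the cause, so the cup count itself can be accepted.

A fixed specimen, however, shows how many cups exist at one moment, which is their rate of formation multiplied by their lifetime. Cups that form four times as often and cups that linger four times as long give the same phalloidin picture. The first case could quadruple the yield, the second would leave it about unchanged, and cups that stall without sealing would lower it.

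There is a reasonable case for faster formation, since blocking stretch-activated channels could release a tension-dependent brake on cup initiation. Yet gadolinium is unselective. It blocks other calcium entry routes and binds anionic lipids, so it could also hinder the actin remodelling and membrane fusion needed for closure. Nothing supplied distinguishes these effects, and the client needs completed vesicles. Moreover, pHrodo becomes bright on acidification, so open cups will contribute no useful spots after washing.

The culture temperature and short pulse are already reflected in the baseline of ten and need no correction. That baseline applies only to untreated animals, however, so even sixty treated animals would not assure the total. The drug is permitted but not required, and it offers an unmeasured saving on a job that the routine already delivers.

Book 60 animals for Thursday and run the routine pulse without gadolinium, for an expected 600 vesicles. The fourfold result establishes more cups at a given instant, but does not justify a smaller booking. Slowed or failed closure is only a risk, and the drug might truly help, but the untreated yield is the only one known well enough to schedule against.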